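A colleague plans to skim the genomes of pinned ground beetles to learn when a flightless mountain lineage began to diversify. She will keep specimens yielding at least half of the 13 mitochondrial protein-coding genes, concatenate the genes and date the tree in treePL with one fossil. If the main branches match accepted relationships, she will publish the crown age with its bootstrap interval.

The choice most in need of review is "at least half". In a plant family with patchy mitochondrial recovery, also dated in treePL from one fossil, raising that requirement to about 80% makes the crown nearly a third younger. The backbone scarcely responds, and the shift lies well outside the bootstrap interval, so neither of her safeguards would catch it. This is not established for beetles, but she can find out with the reads she will already have.

She should build matrices requiring 2, 7 and 10 of the 13 genes, date each, and list the age, interval and surviving species. The strictest matrix should get no special authority, and she should confirm that it still spans the same crown node.

Two separate checks follow. One dates ordinary and codon-aware alignments on a fixed topology with matching settings. The other varies smoothing and fossil bounds on a single tree.

I recommend proceeding with these additions, publishing the range if the age moves and stating which choices it withstands if it does not.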